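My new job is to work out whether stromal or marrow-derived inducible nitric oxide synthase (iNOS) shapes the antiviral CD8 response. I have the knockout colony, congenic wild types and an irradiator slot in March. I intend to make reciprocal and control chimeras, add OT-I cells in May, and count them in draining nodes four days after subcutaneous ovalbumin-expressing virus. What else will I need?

I need uninfected mice of every chimera type, plus both intact genotypes. Knockout hosts given wild-type marrow fail to trap lymphocytes, so I can't equate their low OT-I counts with poor division.

I'll compare swelling first, dividing each group's infected node total by its uninfected total. Then I'll check direction against intact knockouts, which carry about double the wild-type specific count on day 4. That applies to swollen nodes too, since wild-type hosts with knockout marrow trap cells yet respond poorly.

If swelling fails, I'll write "stromal contribution unresolved". I'm booking the extra cages today.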